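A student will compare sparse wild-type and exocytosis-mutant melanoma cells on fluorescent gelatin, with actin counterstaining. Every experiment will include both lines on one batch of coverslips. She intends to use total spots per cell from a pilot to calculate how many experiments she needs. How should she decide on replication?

Model answer. Coating variation would worry most people, but both lines share each batch. The weakness lies in estimating an effect from a mixture, whose less responsive portion drags the estimate down. Psychologists face this when a new button sequence slows people most at first: the whole-block average probably understates that initial cost.

Here, underlying spots could dilute a large distant difference, leading her to order needless repeats or abandon the comparison.

Degradation between cells, probably the work of vesicle-borne protease, can change much more than degradation below them. Her pilot should therefore give separate estimates for underlying spots per degrading cell and outside spots per cell-free area. She should calculate replication from each readout's own effect and variability, with at least three independent experiments. She should also schedule 16 hours of tracking on the same gelatin, because repeats alone cannot distinguish secretion from migration footprints.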